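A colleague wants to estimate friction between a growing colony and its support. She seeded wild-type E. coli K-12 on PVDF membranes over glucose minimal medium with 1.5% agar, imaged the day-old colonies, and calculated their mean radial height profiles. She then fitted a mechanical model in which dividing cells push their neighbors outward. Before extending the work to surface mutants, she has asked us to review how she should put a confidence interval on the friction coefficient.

Regrow the colonies from a ΔfliC parent before fitting anything. The model attributes all spreading to pushing, yet flagellated cells can travel on a membrane even with 1.5% agar beneath it. Their colonies tend to be lopsided and inconsistent. Radial averaging turns an uneven edge into a gentle slope, and the friction coefficient absorbs that error. A confidence interval would not reveal the bias.

She should image the flagellin deletion beside her current strain at 24 hours. The benefit is unquantified and known from only one setup, so she needs to confirm that her outlines are round, that profiles agree between directions, and that independent replicates overlap. She can then fit the outer surfaces of equally aged colonies and calculate the interval from the variation among independent cultures.

The later mutants belong in that same background, with ΔfliC as their reference. The parent can keep flu and fimA, since reproducibility does not require their loss. Her coefficient will describe colonies without flagella, and should be reported that way.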